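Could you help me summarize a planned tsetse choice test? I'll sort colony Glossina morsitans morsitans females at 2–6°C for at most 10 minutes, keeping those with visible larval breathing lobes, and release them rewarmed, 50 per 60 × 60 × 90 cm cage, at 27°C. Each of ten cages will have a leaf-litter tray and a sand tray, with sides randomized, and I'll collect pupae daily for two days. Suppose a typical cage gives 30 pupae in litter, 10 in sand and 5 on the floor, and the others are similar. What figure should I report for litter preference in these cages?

The obvious figure is 75% in litter, from 30 of the 40 pupae found in the two trays. That is a 3:1 preference over sand, against the 50% expected with no preference.

What could undo it is chilling and handling causing females to abort or drop larvae wherever they happened to be. For that to matter, a large share of births would have to be disrupted, and you would expect few normal pupae or many scattered across the floor. Your numbers show neither. Fifty females give 45 pupae within two days, and 40 of those are in trays. Visible breathing lobes mean the larvae are already near term, and a few minutes of chilling is routine for sorting tsetse, with the choice made after rewarming. Both trays are also offered to the same handled flies, with sides randomized, so indiscriminate births would tend to pull the result towards 50:50 and would not create a litter preference. Even counting all five floor pupae against litter leaves it at 67%.

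Calculate the proportion for each cage and give a 95% confidence interval using the ten cages as replicates. List the floor pupae separately, at about 11% of the total.

The straightforward reading holds, so report that about 75% of pupae deposited in trays were in leaf litter, three times as many as in sand.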